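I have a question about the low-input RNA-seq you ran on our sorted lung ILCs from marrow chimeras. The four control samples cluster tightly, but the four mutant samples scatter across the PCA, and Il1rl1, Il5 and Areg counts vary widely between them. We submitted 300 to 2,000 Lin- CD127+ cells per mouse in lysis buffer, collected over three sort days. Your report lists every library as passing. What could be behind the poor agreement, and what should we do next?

The likeliest explanation is that the mutant samples contain different mixtures of cells, compounded by low input, although I can't confirm that without matching the library metrics to your sort records. A pass means a library met technical thresholds, but doesn't establish that the samples are comparable.

1. Cell composition may differ. Lin- CD127+ includes ILC1s, ILC3s and any T cells escaping the lineage stain. Control lung is dominated by ILC2s, but if mutants have fewer, these three ILC2 genes will swing with their share. Check whether they track with Gata3 and inversely with Tbx21, Ncr1, Rorc or Cd3e. Surviving host cells could do the same unless you sorted on a donor marker, so look for reads from the deleted exon. Even Rag2/Il2rg knockout lungs can retain a few Lin- CD127+ cells, some GATA3-high but lacking ST2 and CD25, which could dilute scarce donor ILC2s. They aren't seen everywhere, so if you used those hosts, check untransplanted mice with your sort gate.

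2. The mutants may have had the lowest inputs. Near 300 cells, losses and amplification noise matter more. Fewer detected genes, high duplication and erratic housekeeping genes would point here. Deeper sequencing won't restore missing complexity.

3. Sort day may contribute, particularly if controls were collected together. Digestion and delays can induce Areg, so check Fos, Jun and heat shock genes. Day can go into the model only if the genotypes overlap across days.

4. The variation may be biological, which becomes plausible once the others are excluded.

Please send us each sample's cell count, sort date, donor, host strain, chimerism and FCS files. The quickest test is to label the PCA by those variables and genes detected, then plot the three genes against the ST2-positive fraction, if you stained for it. Don't drop samples solely for scattering, or interpret these counts as regulation within ILC2s yet.

If a repeat is needed, sort a fixed number of ST2+ CD25+ donor ILC2s, ideally 500 to 1,000, from five or six replicates per genotype, pooling mice if necessary and including both genotypes each day. If the mutation alters the sorting markers themselves, hashtagged single-cell RNA-seq of the broad gate, with a donor marker, is the better choice.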